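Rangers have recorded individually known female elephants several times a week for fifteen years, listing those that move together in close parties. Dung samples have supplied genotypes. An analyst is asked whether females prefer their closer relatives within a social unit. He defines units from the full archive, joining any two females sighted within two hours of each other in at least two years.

The standard approach pools all years and checks for stray bridging links. Its flaw is that links are permanent, so families that often live apart, or only lately united, can look thoroughly connected.

**Question 1: How could that affect his answer?**

When a unit contains two matrilines that often separate, pairs across them are both less related and less associated. The resulting correlation need not reflect any preference within either matriline.

**Question 2: How can he uncover this before settling membership?**

He computes annual half-weight indices, dividing each pair's days in one party by the mean of their days sighted. He applies eigenvector-based modularity to each well-observed year, reading values beyond roughly 0.3 as likely subdivision. He then tallies the subsets' shared and separate days over time.

**Question 3: When should he split a unit?**

He splits it when initially separate subsets become steadily closer until they rarely part, and he notes the merger's timing. If their contact just wavers, he labels modules within one unit and compares them with genetic mother-offspring clusters. Support for this distinction is slim and comes from whales, so he should test kinship under both groupings.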